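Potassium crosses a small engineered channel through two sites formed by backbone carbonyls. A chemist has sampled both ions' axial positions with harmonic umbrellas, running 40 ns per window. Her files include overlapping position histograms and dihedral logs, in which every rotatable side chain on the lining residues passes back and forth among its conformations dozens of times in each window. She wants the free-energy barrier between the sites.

Let z denote the ion positions and s the rotamer state of the lining residues. At equilibrium, window i with bias Uᵢ samples

Pᵢ(z) ∝ exp[−Uᵢ(z)/kT] Σₛ exp[−G(z,s)/kT].

The desired map is W(z) = −kT ln Σₛ exp[−G(z,s)/kT]. Substitution gives

W(z) = −kT ln Pᵢ(z) − Uᵢ(z) + Cᵢ,

where Cᵢ is a constant for that window.

The first equation requires each trajectory to visit the rotamers in their proper proportions. That fails when a side chain coupled to an ion-binding backbone group turns only occasionally, even if it faces away from the pore. Each window then remembers its starting state, and separate maps with each rotamer restrained become necessary.

Here, the logs show dozens of passages within every window. The trajectories already perform the sum over s, so dihedral restraints are unnecessary.

She should therefore pool all windows in ordinary WHAM, which determines the constants Cᵢ. The barrier is the height of the lowest connecting saddle above the starting minimum. Block averaging supplies its uncertainty, and comparing the two halves of the runs checks for drift.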